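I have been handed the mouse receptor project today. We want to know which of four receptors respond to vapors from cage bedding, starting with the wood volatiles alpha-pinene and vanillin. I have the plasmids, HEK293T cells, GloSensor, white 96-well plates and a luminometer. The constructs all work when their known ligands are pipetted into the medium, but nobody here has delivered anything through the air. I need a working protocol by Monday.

My biggest decision is how much liquid to leave on the cells. Pinene barely dissolves in water, so I am tempted to leave just a film. But that assumes the cells and reporter work equally well at any depth. At 20 µL I should expect only about a third of the peak I would get at 50 µL, and hydrophobic odorants are no exception. Drying, osmotic stress or having less substrate could be responsible, though nobody has untangled them. I will start at 50 µL, about 1.6 mm deep, and match it everywhere so that I do not create false receptor differences.

First I will load the cells for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent. After setting the volumes, I will lodge a 7 mm cotton ball above each culture and let the plate settle in the reader for 20 minutes. Then the cotton gets 150 µL of aqueous odorant, initially 100 µM where solubility allows, and I read every five seconds for an hour.

Could the cotton drip? Some wells will get forskolin on the cotton. It does not evaporate, so a response would point to liquid contact.

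The support for 50 µL is narrow, and the optimum could be higher. I will try 10 µL steps from 20 µL upward, going past 50 µL while the cotton stays clear. Each volume needs its own unstimulated wells. At every time point I will calculate 100 × (stimulated − unstimulated) / (peak difference at 50 µL), then compare peaks over at least three independent experiments.

Parallel wells will get forskolin directly in the medium, at one final concentration. If those also fade at low volume, I should suspect the cells or reporter. I will look at raw baselines too, since dim ones exaggerate fold changes. Then I will fix one volume for all four receptors, rechecking if we move to brief puffs, a humidified chamber or another reporter.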